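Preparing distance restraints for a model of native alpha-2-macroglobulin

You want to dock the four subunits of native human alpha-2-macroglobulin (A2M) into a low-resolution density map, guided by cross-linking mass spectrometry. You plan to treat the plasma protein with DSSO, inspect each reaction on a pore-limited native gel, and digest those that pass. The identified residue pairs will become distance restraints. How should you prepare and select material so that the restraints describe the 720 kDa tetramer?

The detail to notice is that native A2M will be judged on a pore-limited gel after DSSO treatment. Treated protein partly splits into dimers on these gels, yet elutes as a tetramer in size-exclusion chromatography (SEC). Failing a reaction for that band would waste usable material. Whether the dimers form during electrophoresis or some are already free in solution is unsettled.

1. Incubate 0.42 µM A2M with 420 µM DSSO for one hour at room temperature, alongside a solvent-only control. Quench with 50 mM Tris-HCl.
2. Run both at matched concentrations on Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4.
3. Collect the tetramer peak, excluding shoulders and tails.

This recovers intact complex, although it has not been shown to yield better cross-linking data than omitting SEC.

If the control also dissociates, fix the preparation or column conditions. If only the treated tetramer is mostly lost, reject that batch and try less DSSO. Otherwise, digest the peak for your restraints, even if it still gives a dimer band.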